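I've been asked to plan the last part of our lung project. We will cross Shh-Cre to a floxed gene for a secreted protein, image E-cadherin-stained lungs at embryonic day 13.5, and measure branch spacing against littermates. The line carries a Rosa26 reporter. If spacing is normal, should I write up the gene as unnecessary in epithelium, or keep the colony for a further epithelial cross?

What would entitle me to say that the gene was gone? Only the driver's reputation and a signal from a different locus. Whenever an intervention is assumed to cover a population, the members it misses can keep doing the job and make that population seem unimportant.

I remember a related problem in injured mouse hearts. An activation reporter initially leaves most activated fibroblasts dark, probably because it lags, so the comparison between bright and dark cells is blurred.

My hidden group would be epithelial cells with an intact allele, supplying protein to their neighbours. I could discard a real requirement.

So I'll keep the colony. Wnt5a lungs can branch normally with Shh-Cre yet abnormally with the later Sox9-Cre, probably because the earlier deletion is incomplete. Other labs' findings are mixed, so I must test my own pairing. I'll use an in situ probe within the floxed exon at days 12.5 and 13.5, and add Sox9-Cre with Cre-only controls, watching for deletion outside the epithelium. Unless I can show near-complete loss, my draft will say only that this genotype had no detectable spacing defect at the stage examined.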